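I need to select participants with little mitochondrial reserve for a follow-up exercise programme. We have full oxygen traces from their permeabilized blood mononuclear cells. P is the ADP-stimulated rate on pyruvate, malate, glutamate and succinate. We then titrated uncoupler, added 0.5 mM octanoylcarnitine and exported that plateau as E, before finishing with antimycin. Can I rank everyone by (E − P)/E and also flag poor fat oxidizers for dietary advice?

Re-extract E before ranking anyone. Octanoylcarnitine can suppress uncoupled flux in these cells, and with reserve typically only around a tenth, a modest loss could erase it. Use the plateau preceding that injection, subtract antimycin-resistant consumption from E and P, and recalculate. The effect is poorly quantified, so check fresh samples against vehicle.

These traces cannot identify poor fat oxidizers. Alongside future octanoylcarnitine-free runs, give a coupled chamber ADP and 0.1 mM malate, then octanoylcarnitine and cytochrome c. The rise above the low-malate rate measures fat oxidation.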